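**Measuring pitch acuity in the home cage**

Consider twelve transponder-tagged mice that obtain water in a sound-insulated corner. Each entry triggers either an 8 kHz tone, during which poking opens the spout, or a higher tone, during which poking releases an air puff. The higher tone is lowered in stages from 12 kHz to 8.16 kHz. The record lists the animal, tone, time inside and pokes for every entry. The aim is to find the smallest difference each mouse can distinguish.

Many fleeting entries are probably not drinking attempts. Scoring them as withheld responses inflates false alarms, depresses d′ and raises the estimated threshold. First plot the durations of safe entries, separating those with and without pokes. If brief, pokeless entries form a distinct peak, set one cutoff covering it and discard everything shorter, regardless of tone or response. Then locate where d′ crosses 1. Give thresholds both before and after exclusion, because some rapid departures are real avoidance of the punished tone. Distrust the exclusion if hit rates collapse.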